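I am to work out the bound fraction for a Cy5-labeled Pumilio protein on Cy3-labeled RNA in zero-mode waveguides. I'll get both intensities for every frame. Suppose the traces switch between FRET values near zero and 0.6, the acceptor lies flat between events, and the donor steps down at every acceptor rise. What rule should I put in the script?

I would distrust a midpoint cutoff if the acceptor wandered without a donor drop, as it does in some waveguide traces. That inflates FRET and can turn empty stretches into apparent binding, so I would have to require the donor drop explicitly. Here, though, the baseline is flat and every rise already has its drop. With the states this far apart, an extra condition has nothing to remove. I'll exclude donor blinks and bleaching as usual, call frames above 0.3 bound, and divide bound frames by usable frames.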